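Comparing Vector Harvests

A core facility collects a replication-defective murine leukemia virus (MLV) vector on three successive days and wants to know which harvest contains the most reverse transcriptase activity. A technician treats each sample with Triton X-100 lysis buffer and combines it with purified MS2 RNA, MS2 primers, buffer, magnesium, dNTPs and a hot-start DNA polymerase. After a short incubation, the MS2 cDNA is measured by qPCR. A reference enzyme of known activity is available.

The reagents needed depend on which template is being copied. When MLV is gently permeabilized with melittin and must copy its own genome inside the core, dNTPs and the core stabilizer IP6 can be insufficient. In the buffer system where this is established, efficient synthesis also takes millimolar ribonucleotides, such as 6.7 mM ATP or CTP.

Here, detergent releases the enzyme, and the template is added MS2 RNA. This reaction needs neither ribonucleotides nor IP6, so the technician's mix is appropriate.

1. Clarify the harvests to remove cells and debris. Set aside unused culture medium as a blank.
2. Lyse equal volumes for about 10 minutes at room temperature, with RNase inhibitor present to protect the template.
3. Dilute the lysates about tenfold, and prepare a further dilution of each to check for inhibition by medium or detergent.
4. Make a tenfold dilution series of the reference enzyme in matching buffer.
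5. Add samples, standards and blanks to the reaction mix in replicate wells.
6. Incubate for about 20 minutes at 42 °C, activate the hot-start polymerase, and cycle according to its instructions. With dye detection, confirm a single product by melting analysis.
7. Fit the standards to Cq = m × log₁₀(activity) + b. Calculate each unknown as 10^((Cq − b)/m), and multiply by its dilution factor.

Accept values that lie within the standard curve, stand well clear of the blank and agree between dilutions. If the more dilute sample gives a higher corrected value, suspect inhibition and dilute further.

The harvests can then be ranked directly by activity per milliliter. Enzyme activity serves as a proxy for particle quantity, so measure transducing units separately if a functional titer is also required.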